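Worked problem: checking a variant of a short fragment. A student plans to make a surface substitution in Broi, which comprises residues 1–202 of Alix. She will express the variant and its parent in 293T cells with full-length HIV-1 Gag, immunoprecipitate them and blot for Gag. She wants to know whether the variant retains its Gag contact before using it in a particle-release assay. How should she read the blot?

A co-precipitated band arises from whatever contacts keep a partner attached through the washes. When there are two, one can cover for the loss of the other, and truncated partners are needed to tell. Broi, however, ends well before the V domain that binds p6. It holds Gag through nucleocapsid alone, so losing that contact would cost it the band.

The ordinary full-length control is therefore appropriate. With matched inputs, comparable expression and a clean no-bait lane, she should take a band like the parent's as retained binding and begin the release assay.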